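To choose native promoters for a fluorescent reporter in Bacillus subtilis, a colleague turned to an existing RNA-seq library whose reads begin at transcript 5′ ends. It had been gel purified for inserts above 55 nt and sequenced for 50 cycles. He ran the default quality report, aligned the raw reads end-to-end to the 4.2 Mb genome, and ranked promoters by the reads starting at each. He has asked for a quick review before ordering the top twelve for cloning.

Search the raw reads for this library's actual 3′ adapter, and plot its starting position, before ordering anything. Even with a gel cut above the read length, around half of a library can read into adapter, and a default report may overlook a custom tail. End-to-end alignment drops reads carrying more than a few adapter bases, so this ranking may rest on a biased subset. If adapter is scarce and almost all reads aligned, the list stands. Otherwise, rebuild it.

1. Remove the adapter without touching 5′ ends. Record insert lengths, and realign both the clipped and the intact reads end-to-end.

2. For reads that still fail, seek an exact match to the 5′ prefix, dropping one 3′ base at a time and retiring each read when it matches. Label an insert short only if adapter comes next, since errors and mispriming also end matches.

3. Stop at about 14 to 16 nt, tuning the limit with shuffled reads. A k-base sequence matches a genome of G bases by chance about 2G/4^k times, here 0.5 at 12 nt and 0.03 at 14 nt. List anything shorter as tentative.

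4. Score first bases on each strand, dividing a read equally among its best locations, and keep a unique-only score as well. Tabulate full-length reads, adapter-confirmed short inserts and other rescued prefixes separately.

5. Verify that the extra mapped reads roughly equal the adapter-bearing reads of mappable length, and that they gather at known starts.

6. Rank the promoters within each length class and compare the lists.

Do not just rank the new totals. Short and full-length inserts can arise at different loci, and a promoter rich in very short products may make little complete message. Abortive initiation is an unproven explanation, since library preparation can also shorten inserts. For the reporter, favor candidates well supported by longer inserts, and let fluorescence settle the choice.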